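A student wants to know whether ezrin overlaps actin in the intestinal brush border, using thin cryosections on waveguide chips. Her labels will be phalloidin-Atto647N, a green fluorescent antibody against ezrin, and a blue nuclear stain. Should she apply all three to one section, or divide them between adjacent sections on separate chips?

Sharing a specimen gives probes a chance to alter one another's behaviour, and whatever they leave on the support shines strongly under surface illumination. On these chips, phalloidin combined with a CellMask membrane dye leaves dense bright spots, by an unknown mechanism, and those two stains belong on different sections.

Her list, though, contains no membrane dye. Phalloidin combines cleanly with antibody and nuclear labels, so she has no reason to divide them. Doing so would also cost her the answer, because adjacent sections cannot establish fine colocalization.

She should use one section. After the usual antibody labelling, she can apply phalloidin at about 1:100 in PBS for 15 minutes, wash twice for 5 minutes, counterstain the nuclei and image all three channels.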